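After weeks of growth, do you still have the cells that you made?

In dividing T cells carrying an HIV reporter, integrated copies decline, probably because cells expressing viral genes fall behind. Cells with silent copies persist, so a late count can conceal the effect of a drug that both reduces integration and silences the virus.

In yeast, a deletion strain from a library can survive overnight drug treatment that kills a fresh knockout. Repeated passage has probably selected compensating mutations, making the deletion seem gentler than it is.

Both suggest that growth favours whichever cells evade a burden.

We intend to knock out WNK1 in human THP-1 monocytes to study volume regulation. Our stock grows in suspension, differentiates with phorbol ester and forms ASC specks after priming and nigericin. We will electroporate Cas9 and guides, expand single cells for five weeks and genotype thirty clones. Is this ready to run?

| System | Burden | Likely winners |
|---|---|---|
| T cells | Viral expression | Silent carriers |
| Yeast | Deletion | Compensated mutants |
| THP-1 | WNK1 loss with working NLRP3 | Cells retaining WNK1 |

The screen might return no nulls and be misread as poor editing. In immortalized mouse macrophages, an intact inflammasome appears to select against Wnk1 nulls, probably through pyroptosis. Without NLRP3, ASC or caspase-1, around 20% of clones are null.

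For THP-1 this is only a suspicion, so add a check before starting. Edit an ASC-deficient derivative alongside the parent, confirm similar early editing, and screen 30–40 clones of each by sequencing and immunoblot. Nulls confined to the derivative would support selection. Use those with matched controls for volume work, or, if the inflammasome is needed, switch to Cre-mediated deletion in floxed mouse macrophages without cloning.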